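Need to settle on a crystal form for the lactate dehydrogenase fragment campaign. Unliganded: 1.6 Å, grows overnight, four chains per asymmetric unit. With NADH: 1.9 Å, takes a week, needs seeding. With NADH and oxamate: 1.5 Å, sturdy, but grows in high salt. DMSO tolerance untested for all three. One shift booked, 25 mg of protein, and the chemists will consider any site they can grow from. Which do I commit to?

Commit to the NADH form, provided it survives DMSO. Without cofactor, nearby loops can vary between crystals and swamp PanDDA with false events, even at 1.6 Å. You lose the cofactor pocket, but hits there are often unselective. Make seed stock now, and keep NADH saturating (try 5 mM, fresh).

First soak a few crystals at 0, 5, 10 and 20% DMSO for one and three hours, and check diffraction, NADH density and loop order, since the active-site loop may stay mobile. Include an oxamate soak to confirm access. Your 25 mg is ample for 200 nl drops.

- Switch to the quicker unliganded form if you need the cofactor pocket or a pilot gives quiet maps. Confirm access with AMP or NADH.
- Keep the oxamate form as a last resort for surface sites, since its active site is full and high salt reduces fragment solubility.

Use the highest DMSO concentration that preserves diffraction, and include 30 to 40 solvent controls.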